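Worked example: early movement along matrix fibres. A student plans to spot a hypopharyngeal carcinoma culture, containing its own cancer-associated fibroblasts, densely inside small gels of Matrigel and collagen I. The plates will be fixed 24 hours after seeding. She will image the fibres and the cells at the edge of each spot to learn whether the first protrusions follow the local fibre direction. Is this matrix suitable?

The matrix is suitable. Collagen becomes a liability when dense head and neck cultures containing fibroblasts are kept in small gels for most of a week. Those gels contract and break down, usually after about five days, which is why week-long assays use pure Matrigel and rely on the medium for invasion.

Here the cells are fixed at 24 hours. The experiment is over several days before that collapse would occur, whatever drives it. Moreover, the question concerns collagen fibres, and pure Matrigel would supply none for the cells to follow.

The student should prepare the mixed gel as usual, keeping the collagen concentration, pH and setting temperature constant, because these affect fibre structure. She should seed the same number of cells in every well and fix all wells on schedule. Fibres can then be imaged by confocal reflection and protrusions by actin staining. For each protrusion, she measures the angle to the neighbouring fibres and summarises the angles by gel. The experiment should proceed as designed, with collagen included.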